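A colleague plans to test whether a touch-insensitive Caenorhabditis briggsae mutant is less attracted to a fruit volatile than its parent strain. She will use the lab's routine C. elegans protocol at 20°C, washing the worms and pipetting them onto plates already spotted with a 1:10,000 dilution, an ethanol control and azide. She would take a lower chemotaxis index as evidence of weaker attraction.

A quick verdict of weaker attraction could confuse a slow start with a poor response to odor. In C. elegans, the touch-insensitive mutant mec-4(u253) clumps for about 15 minutes after washing at 18–22°C, so a pre-spotted assay begins before it disperses. Its score could suffer if the gradient fades during that time, or the worms could just turn up later.

That behavior cannot be assumed for her species, especially as touch loss is only one possible cause. It is a reason to wash some of each strain and watch them on bare agar. If neither clumps, her routine plan is fine.

If either does, both should follow the schedule below. It is workable in C. elegans, though it has not been shown to outperform an immediate start.

1. Deposit the washed animals centrally on unseeded 9 cm plates, leaving off odorant and azide, and blot away spare buffer.
2. Allow 15 minutes and verify that the clumps have broken up. If they have not, first try more time for both strains. The wait must be the same for mutant and parent.
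3. Pipette 1 µL of the volatile in ethanol onto one side and 1 µL of ethanol onto the other.
4. Let 5 minutes pass, then put 1 µL of 1 M sodium azide on both spots.
5. Hold all plates for one common period of over 2 hours, and count the paralyzed animals in a single stereomicroscope field centered on each spot.
6. Take (odor − control) / (odor + control) as the index.

She should also note what fraction of the worms was trapped, because small counts make the index unreliable. Plates with ethanol on both sides will show any preference for a side.

My recommendation is that she watch both strains after a wash before spotting any plates, and choose one schedule for both from what she sees.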